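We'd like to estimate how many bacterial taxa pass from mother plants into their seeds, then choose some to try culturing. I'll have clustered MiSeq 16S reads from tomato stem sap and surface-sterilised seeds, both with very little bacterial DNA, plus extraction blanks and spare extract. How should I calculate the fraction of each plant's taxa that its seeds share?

Minor contaminants appear sporadically in low-biomass PCRs, so many will miss your blanks. Those landing in both tissues will mimic transmission, and those in sap alone will inflate your denominator. Settle the presence calls first.

Amplify one blank extract in five reactions. If a dominant contaminant runs through them all, drop clusters under 50 reads and collect each extraction blank's top five contaminants. The most abundant of these in a given sample defines its C. Score bacteria above C as present. Score those between 0.2 × C and C as likely if no blank has them, and exclude the rest.

The 0.2 isn't established for plant communities. Adjust it to where sporadic taxa rise sharply in your blanks, scaled to their top contaminant, and check it with a dilute, staggered mock. Where that reference is missing, measure bacterial load. If it is low, require taxa to repeat across PCRs and be unexplained by controls.

Then divide shared taxa by sap taxa, with and without the likely calls, noting that some scarce real ones will be missed. Start culturing with those above C in both tissues.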